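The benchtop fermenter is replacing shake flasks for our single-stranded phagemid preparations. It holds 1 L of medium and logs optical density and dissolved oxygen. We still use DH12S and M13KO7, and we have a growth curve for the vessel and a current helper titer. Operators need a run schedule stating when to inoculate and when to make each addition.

1. Fill the vessel with the full liter of selective 2xYT and inoculate with uninfected cells. An infected seed is unsuitable, since dilution after infection can wipe out production.
2. Grow at 37 °C with good aeration to an offline OD600 of about 0.6. As in flasks, the population that first receives helper determines the harvest. Dosing at 0.05–0.1 returns several-fold less, despite subsequent growth.
3. Inject about 1.4 × 10¹² pfu, calculated as 3 × OD600 × 8 × 10⁸ × 1,000 mL. Larger doses find almost no additional cells to infect.
4. Minimize stirring for 30 minutes to favor attachment, then restore it for 90 minutes.
5. Select for infected cells with 75 µg/mL kanamycin and run overnight in batch mode. Disable medium feeds and refills, because no safe degree of dilution has been established.
6. Validate the schedule, since findings elsewhere are mixed and vessels differ. Compare digested particles from 1 mL on an agarose gel with those from early-infected, diluted and standard flask controls.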